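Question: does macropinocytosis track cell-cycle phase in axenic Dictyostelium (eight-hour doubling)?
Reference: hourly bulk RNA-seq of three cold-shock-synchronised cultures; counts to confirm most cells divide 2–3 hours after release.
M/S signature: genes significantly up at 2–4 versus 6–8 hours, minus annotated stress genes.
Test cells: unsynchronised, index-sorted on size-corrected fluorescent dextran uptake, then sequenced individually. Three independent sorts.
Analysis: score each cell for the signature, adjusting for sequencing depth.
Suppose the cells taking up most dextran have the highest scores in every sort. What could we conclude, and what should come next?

The signature's RNA comes from cells that have just been chilled and rewarmed. At 2–4 hours they are dividing, but they are also restarting translation, rebuilding metabolism and resuming feeding. By 6–8 hours, both division and recovery have largely passed. Transcripts from either process therefore enter the same list. Counts would confirm synchrony without separating the two, and all three cultures share the overlap.

Does removing annotated stress genes clean this up? It removes familiar stress responses, but ribosomal, metabolic, cytoskeletal and lysosomal genes raised during recovery would mostly stay, along with unannotated cold-responsive genes. The risk is that the M/S score partly measures growth and feeding activity.

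What would those transcripts mean in the test cells? These were never synchronised, but axenic cells feed by macropinocytosis, so those drinking most could well express growth genes most strongly at any phase. That would produce the supposed result in every sort. Size correction deals with bigger cells holding more dextran, and depth adjustment deals with better-sampled transcriptomes, but neither removes this biological link.

The dextran itself gives another reason for hesitation. It enters through actin-driven cups, which tend to be suppressed while a cell divides. High uptake just after division is plausible, since Dictyostelium enters S phase with almost no G1, but the pooled signature cannot resolve that. Nor would DNA content settle it easily, because most cells are in G2.

We could therefore conclude that uptake reproducibly correlates with genes expressed early after cold release. Whether it tracks cell-cycle phase would remain open, and more sorts would not help.

Next, measure phase independently of that signature. Film unchilled, unsynchronised cells carrying fluorescent PCNA to mark S phase, give a short dextran pulse, and relate size-corrected uptake to each cell's time since division. If uptake peaks around S phase, accept the cell-cycle interpretation. If it peaks elsewhere, report the directly observed timing, and if it is flat, drop the phase claim and treat the score as a probable marker of growth state.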